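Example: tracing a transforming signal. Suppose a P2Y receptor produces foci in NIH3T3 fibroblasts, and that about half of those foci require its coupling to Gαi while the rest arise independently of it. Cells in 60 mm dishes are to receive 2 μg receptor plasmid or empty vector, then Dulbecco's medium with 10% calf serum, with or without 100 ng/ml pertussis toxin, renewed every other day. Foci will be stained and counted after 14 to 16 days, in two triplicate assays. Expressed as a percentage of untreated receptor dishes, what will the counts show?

I first ask what the toxin does besides uncoupling this receptor. It ADP-ribosylates Gαi throughout the culture, so it also blunts signalling by serum mitogens such as lysophosphatidic acid. Over two weeks, could that suppress even the Gαi-independent foci? It would have to slow their growth enough to leave many too small to score. But 10% calf serum also supplies growth factors acting through tyrosine kinases, and the cells should reach confluence early in the assay. Somewhat smaller foci are plausible, while wholesale loss is unlikely. The toxin's binding subunit has effects of its own, but these generally need microgram-per-millilitre concentrations, well above this dose.

I also wonder whether the toxin stays effective in warm, serum-containing medium. The modification of Gαi is covalent, so recovery requires new protein, and renewing 100 ng/ml every other day should keep newly made Gαi modified too. Substantial escape seems unlikely.

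Then there is the feeding itself. Changing medium can release nucleotides that stimulate P2Y receptors, while serum enzymes degrade them. Those effects could alter the absolute number of foci, but both groups receive the same serum and should be fed on the same schedule, so I see little reason for them to shift the ratio. Transfection and staining are likewise shared.

I expect the toxin-treated receptor dishes to give about 50% of the untreated receptor count, perhaps roughly 40 to 60% with ordinary scatter, while empty-vector dishes should give few or no foci with or without toxin. The missing half represents the Gαi-dependent foci, and the remainder arises independently of that coupling. A parallel dish transformed by activated Raf, with and without toxin, would document that general focus formation is spared, but I would not change the prediction.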